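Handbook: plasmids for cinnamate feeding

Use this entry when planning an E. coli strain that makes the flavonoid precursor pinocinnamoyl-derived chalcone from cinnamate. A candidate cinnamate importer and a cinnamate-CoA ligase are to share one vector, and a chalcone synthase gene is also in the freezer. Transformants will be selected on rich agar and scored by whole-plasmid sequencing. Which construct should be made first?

A larger plasmid can be obtainable when its core is not. In E. coli on rich medium without added benzoate, a benzoate transporter and CoA-activating enzyme clone singly, fail together, and clone with benzoyl-CoA-consuming enzymes included.

1. Include chalcone synthase from the outset, so that cinnamoyl-CoA has a consumer.

2. Assemble the two-gene version alongside, because the effect isn't established for cinnamate. Match vector, competent cells and uninduced medium, then compare the proportions of correct sequences.

3. Verify uptake and activation to exclude inactive mutants, and proceed with the three-gene construct.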